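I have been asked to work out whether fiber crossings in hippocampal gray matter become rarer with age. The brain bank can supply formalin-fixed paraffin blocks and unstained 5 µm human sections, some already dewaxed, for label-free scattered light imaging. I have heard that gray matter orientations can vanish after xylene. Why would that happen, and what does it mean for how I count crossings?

The cause is not settled. Wax might heighten refractive index differences in the tissue, which xylene then nearly erases. Or residual xylene or mountant might be hiding a signal that is still there.

What happens is clear enough to plan from. In at least a portion of human hippocampal sections, gray matter gives orientations in paraffin and falls into noise after dewaxing, while white matter stays readable. I detect a crossing by finding more than one pair of peaks, so lost peaks would corrupt my count. If older donors' slides were more often dewaxed, preparation could pass for aging.

First, I will record each slide's preparation stage alongside donor age.

Second, I will scan waxed sections as they are. They are much brighter and need their own exposure. A setting of 7 ms, versus 125 ms for other slides, suits one setup, and I will tune ours from there.

Third, I will try a spare dewaxed slide, since a rescue is possible but not assured. I will take it through graded ethanol to water and expose just short of saturation. In gray matter I need clear peak pairs, with orientations that match between adjacent pixels and do not follow scratches or knife marks. Ideally I will have the next section, still waxed, for comparison.

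Fourth, if the spare passes, I will scan the dewaxed slides that way and analyze them as a separate set. If it fails, I will request fresh cuts from those donors.

Fifth, I can stain with Luxol fast blue or hematoxylin and eosin and rescan. This restores some gray matter orientations, but may leave gaps, so those counts will also stay separate.

Finally, I will calculate the fraction of gray matter pixels with crossings for each donor. For the main age comparison, I will use paraffin scans only.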